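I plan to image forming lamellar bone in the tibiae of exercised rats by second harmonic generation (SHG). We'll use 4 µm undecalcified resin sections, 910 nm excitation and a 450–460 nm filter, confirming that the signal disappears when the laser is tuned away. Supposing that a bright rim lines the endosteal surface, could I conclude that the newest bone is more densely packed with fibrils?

Most people would ask about autofluorescence, which your narrow filter and tuning test cover. The harder step is converting light into quantity across tissue at different stages of maturity. Where organization and surrounding material change too, the region with the most signal may hold the least of what you're counting.

Your rim could be osteoid that has yet to mineralize. In thin undecalcified sheep sections, deep osteoid gives stronger SHG than mature bone although its fibrils are sparse. Its molecules apparently line up early, and mineral possibly dims the bone. The evidence is slim and rats may differ, but you could be crediting exercise with denser bone when you're seeing an ordinary, fibril-poor stage of formation.

So the rim alone wouldn't support that conclusion, and you should suspect deep osteoid first. Record rim and bone together without saturating the rim, then map calcium and phosphorus on that same section. A consecutive section won't match closely enough for a band perhaps 8 µm wide. Align the images on osteocyte lacunae. If the rim is deep osteoid, it should lie just outside the mineral and show birefringent bands continuous with the lamellae between crossed polarizers. Base any claim about fibril packing on transmission electron microscopy.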